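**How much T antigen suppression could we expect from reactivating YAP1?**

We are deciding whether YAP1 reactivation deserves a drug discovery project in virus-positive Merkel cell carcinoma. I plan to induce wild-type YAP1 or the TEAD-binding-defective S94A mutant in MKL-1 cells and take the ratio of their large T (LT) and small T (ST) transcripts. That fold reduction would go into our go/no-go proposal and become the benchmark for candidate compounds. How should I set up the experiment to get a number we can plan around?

**Best answer**

Your ratio will come from two cultures, each responding to the protein you induce in it. In MKL-1, wild-type YAP1 cuts T antigen transcripts by about half and lowers LT protein. S94A raises both transcripts and LT protein. Dividing one culture by the other credits the mutant's rise to wild-type YAP1, so your proposal would oversell the suppression and your compounds would face an inflated benchmark.

The change that matters most is adding a neutral reference.

1. Prepare a third line with inducible GFP in the same vector.
2. Treat biological replicates of all three lines with 2 μg/mL doxycycline, keeping uninduced cultures of each.
3. After 3 days, measure LT and ST by RT-qPCR. Compare wild type with induced GFP, then separately compare S94A with induced GFP.
4. Compare induced with uninduced GFP. A shift in T antigen there suggests a nonspecific effect of doxycycline or overexpression.
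5. If the lines differ without doxycycline, calculate log2(induced/uninduced) for each and subtract the GFP line's value.
6. Give parallel cultures fresh medium and doxycycline on day 3, and blot for LT on day 6. A twofold change can miss significance by qPCR, so don't abandon the project on that test alone.

S94A still earns its place. If wild type falls below GFP and the mutant does not, that supports a requirement for TEAD binding, which tells you what activity a compound would need to restore.

Nobody has established whether the mutant's rise carries over to tumors, so bring a neutral control along if the project reaches that stage. For the proposal, use wild type versus induced GFP as the benchmark, and present S94A versus GFP separately as your evidence on mechanism.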